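A microbiologist would assume that a starter culture merely supplies more of the same cells. But undo a mutation that bacteria need to use some nutrient, grow them in a supplemented medium containing that nutrient, and new compensating mutants probably multiply. The mutation then looks unnecessary. Simply expanding a population can change its genetics.

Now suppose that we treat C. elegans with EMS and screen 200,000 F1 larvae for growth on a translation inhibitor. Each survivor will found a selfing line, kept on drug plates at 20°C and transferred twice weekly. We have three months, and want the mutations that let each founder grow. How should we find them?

Notice how much breeding could separate the event from its explanation. Every round favours whoever leaves most offspring. Our transfers are that starter culture, though here the danger is that something disappears.

You see, an F1 survivor needn't carry a dominant allele. It can be heterozygous for two recessive loss-of-function mutations in one complex. If one suffices when homozygous, selection can fix it, and a partner that kills its own homozygotes will probably fade away. You'd find half the explanation. We don't know how common this is.

So freeze the first descendants. Sequence them before any backcrossing, alongside the parent, and keep heterozygous calls, including those in essential genes. Do it even if the later line breeds true and one gene rescues it. Recreate your best allele, and if its heterozygotes fail on the drug, test it with candidate partners as double heterozygotes.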